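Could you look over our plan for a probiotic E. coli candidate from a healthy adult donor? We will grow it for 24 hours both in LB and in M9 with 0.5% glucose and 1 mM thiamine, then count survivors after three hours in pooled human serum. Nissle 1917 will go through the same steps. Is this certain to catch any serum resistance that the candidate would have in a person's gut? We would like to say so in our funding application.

Your design is the right one, but it cannot support that promise. It does catch resistance that LB conceals. Serum kills LB-grown Nissle, while M9-grown Nissle increases dozens of times over, and Nissle recovered directly from mono-colonized mouse feces is resistant as well. Whether this carries over to a human gut, with its mixed community, remains unproven. M9 is also no general model of the intestine, since traits such as urease activity and plasmid loss can differ between cultures and feces.

Keep both media, shaking at 37 °C. Use 25 µL of PBS-washed cells at 2 × 10⁷ per mL with 75 µL of serum, incubated statically at 37 °C. Should Nissle fail to reverse, examine your serum activity, inoculum and medium before believing any killing. For confirmation, colonize germ-free mice with the candidate alone for five days, clear fecal debris with a slow spin, and assay the bacteria without culturing them.

Call the candidate potentially serum resistant if any preparation survives. If all are killed, write that it is serum sensitive under those named conditions.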